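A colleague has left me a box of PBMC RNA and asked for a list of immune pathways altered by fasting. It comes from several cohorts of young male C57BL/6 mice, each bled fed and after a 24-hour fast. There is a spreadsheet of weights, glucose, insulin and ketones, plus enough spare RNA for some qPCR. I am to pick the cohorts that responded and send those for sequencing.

The pathway list depends on which cohorts I keep, so my screening genes come first. If I demanded the PPARα induction seen in human PBMCs, I could discard good cohorts and select on noise. Mouse Plin2 falls with this fast, and Cpt1a and Slc25a20 show no convincing gain.

I will screen for the SREBP-1 repression that follows declining insulin, meaning lower Srebf1, Insig1 and Scd1. Since the evidence is modest and reports from other labs conflict, I will check those directions first in a cohort with unmistakable fasting physiology. That means about 13% weight loss, β-hydroxybutyrate around 1 mM, and reduced glucose and insulin.

My ΔCt will be target Ct less mean reference Ct, and my fold change will be 2^−(fasted ΔCt − fed ΔCt). Cohorts qualify when the physiology fits and all three genes come out below one overall. I will keep individual weak responders, who may simply have started low. A flat cohort sends me back to baseline feeding, detection limits and cell composition.

My final report must also say that bulk pathway changes could reflect shifting cell populations.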